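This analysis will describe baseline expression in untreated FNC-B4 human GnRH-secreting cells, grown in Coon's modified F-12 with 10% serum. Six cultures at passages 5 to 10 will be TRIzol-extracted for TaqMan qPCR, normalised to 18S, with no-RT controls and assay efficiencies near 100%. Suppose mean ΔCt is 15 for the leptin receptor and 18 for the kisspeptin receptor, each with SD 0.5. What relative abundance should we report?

We can begin with the arithmetic. Both receptors are normalised to the same 18S, so the reference cancels when we compare them. The leptin receptor crosses threshold three cycles earlier, and with doubling in each cycle that means 2³, or eight times as much transcript.

Should we worry about combining passages 5 to 10? Cultured cells can drift, but any drift across these cultures is already contained in the observed scatter. An SD of 0.5 cycles is about 1.4-fold, against an eightfold difference. Even if all that scatter were a steady passage trend, and the two genes moved in opposite directions, the gap would range only from roughly 1.7 to 4.3 cycles. The ranking would survive, and the mean would still describe this passage range. We simply shouldn't extend it to fresh tissue or much later passages.

We should also ask whether two different assays can be compared. Efficiencies near 100% remove the main error, which would otherwise compound with each cycle, and clean no-RT controls exclude a genomic DNA contribution. Differences in reverse transcription, probe brightness and threshold could still shift the comparison by perhaps a cycle. That makes the ratio approximate, but a three-cycle bias is unlikely.

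So we report leptin receptor mRNA as approximately eightfold more abundant than kisspeptin receptor mRNA in untreated FNC-B4 cells at passages 5 to 10. Relative to 18S, the values are 2⁻¹⁵, or about 3.1 × 10⁻⁵, and 2⁻¹⁸, or about 3.8 × 10⁻⁶. We give the ΔCt values as 15 ± 0.5 and 18 ± 0.5 (mean ± SD, six cultures). Treating the errors as independent gives a rough 95% interval of five- to thirteenfold, which the paired differences within each culture would refine. These figures describe transcript abundance, rather than receptor protein or signalling.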